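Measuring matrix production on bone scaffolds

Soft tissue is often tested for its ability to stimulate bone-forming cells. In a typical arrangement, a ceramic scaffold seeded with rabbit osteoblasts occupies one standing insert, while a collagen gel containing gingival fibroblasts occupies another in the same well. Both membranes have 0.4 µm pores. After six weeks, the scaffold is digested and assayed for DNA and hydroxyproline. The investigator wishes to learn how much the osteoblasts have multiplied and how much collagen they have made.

A digest cannot show which cells supplied its contents. Fibroblasts may colonize a neighboring insert within about three weeks, adding DNA and collagen that are then credited to osteoblasts. Pore size alone is therefore insufficient proof of separation. Observations of such crossover are few and inconsistent between laboratories, so each investigator should test for it locally.

The essential precaution is to give the fibroblasts a stable fluorescent label before culture, since dyes become diluted. Inspect the well floor and insert walls weekly, and include both cell-free gels and source gels paired with empty inserts. At harvest, image each scaffold in place, then examine its surface and interior for the label before digestion. Source gel and unexposed scaffolds serve as positive and negative controls. This examination is needed even when the empty inserts remain clean.

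Report the proportion of wells with crossover, and present results both including and excluding them. A matching response to filtered conditioned medium supports a soluble mechanism. Without verification, contact remains possible and the additional matrix cannot be assigned to the osteoblasts.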